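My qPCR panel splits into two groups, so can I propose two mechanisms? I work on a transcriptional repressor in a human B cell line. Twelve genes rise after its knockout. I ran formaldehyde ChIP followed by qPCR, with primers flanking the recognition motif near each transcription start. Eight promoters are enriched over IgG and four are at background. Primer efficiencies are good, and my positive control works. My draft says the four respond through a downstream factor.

Those four should remain candidate direct targets, since each depends on your repressor and has a proximal motif. qPCR only measures what crosslinking and immunoprecipitation deliver, so it inherits the blind spots of any ChIP assay. Your control shows that recovery works at the control locus.

For some mammalian factors, overlooked sites lie mainly in closed chromatin, though whether they regulate anything is largely untested. For one yeast factor, about a third are overlooked, often near start sites. Neither pattern is guaranteed for yours. Assay some independently established sites, and see whether failures track accessibility or start-site distance.

Next, inspect good public ChIP-seq data, which may show peaks at your four. Another blank would still leave binding possible.

With so few loci, I would edit each endogenous motif and measure expression in normal and knockout cells. Direct repression predicts a rise only where the repressor is present. Alternatively, if the motif has adjacent pyrimidines, compare UV damage in cells and naked DNA, seeking a footprint that the knockout loses. Meanwhile, write "possibly direct, binding unconfirmed".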